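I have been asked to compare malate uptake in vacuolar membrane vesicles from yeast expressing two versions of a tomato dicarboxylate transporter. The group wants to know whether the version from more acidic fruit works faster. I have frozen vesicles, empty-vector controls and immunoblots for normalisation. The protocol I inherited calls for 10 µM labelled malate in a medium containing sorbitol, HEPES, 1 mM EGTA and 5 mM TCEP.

Most people would run both versions in the inherited medium and trust any buffer effect to cancel. But if the medium blocks both, I will be comparing two backgrounds, and if it blocks them unequally, I could mistake that for a difference in speed.

Which ingredients share malate's binding groups? TCEP has three carboxylates and EGTA has four. I cannot dismiss either on size, because a site may grip two carboxylates and leave the rest in solvent. TCEP worries me most, since 5 mM can shut down a dicarboxylate transporter. EGTA may well be harmless. The evidence is from one bacterial protein, so I need a check on these plant ones.

I will wash the vesicles into medium lacking both, then titrate each separately up to its protocol concentration. I will include both versions, empty-vector membranes and vesicle-free blanks, keeping pH, sodium and potassium matched. If reduction proves necessary, I will start with 5 mM β-mercaptoethanol or cap TCEP at 0.5 mM. The real comparison will use only concentrations that alter neither version's initial rate.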